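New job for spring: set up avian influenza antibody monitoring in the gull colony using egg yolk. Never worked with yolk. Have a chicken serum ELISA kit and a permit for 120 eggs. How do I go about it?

I'd test a simple saline extract of yolk, one egg per nest, in an influenza A nucleoprotein blocking ELISA. The first job is to check my kit. A blocking or competitive format should suit gulls, but an indirect one with anti-chicken conjugate may miss their IgY, so I'd replace that with a multispecies kit.

1. Before spring, I'd practise on hens' eggs and ask the reference laboratory for positive and negative material, ideally from gulls. Spiking negative yolk with positive serum will show whether yolk interferes.
2. Gulls may carry highly pathogenic H5, including on or in eggs, so I need protective equipment, containment and a reporting route agreed beforehand.
3. I'd collect fresh, first-laid eggs across the colony, since laying order and incubation affect antibody levels, recording nest and date. Using 20 for a pilot leaves 100, giving prevalence to within about ten percentage points.
4. Eggs go at 4°C for processing within a few days. In a safety cabinet, I'd separate each yolk, roll it on paper towel to remove albumen, puncture it and draw 1 mL with a needleless syringe, because yolk pipettes badly.
5. I'd mix that with 1 mL PBS, vortex well, spin at about 1,500 g for 30 minutes and take the liquid beneath any fat. Aliquots and spare yolk go at minus 20°C or colder.
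6. In the pilot, I'd test the kit's serum dilution and twofold steps either side, counting the initial 1 in 2. Even in a multispecies kit, concentrated samples may block nonspecifically, so I'd include the reference material and choose the dilution that detects the most positives while keeping negatives negative. If fat causes high background or poor duplicates, chloroform extraction in a fume hood is the fallback. PEG precipitation is slower but gives cleaner IgY.
7. I'd run the survey in duplicate with yolk controls on every plate. The chicken cut-off stays provisional until the reference laboratory has checked some positives, borderlines and negatives, with H5 and H7 testing of positives.

The results will reflect past exposure in laying females. H13 and H16 are common in gulls, so plenty of positives need not mean H5.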